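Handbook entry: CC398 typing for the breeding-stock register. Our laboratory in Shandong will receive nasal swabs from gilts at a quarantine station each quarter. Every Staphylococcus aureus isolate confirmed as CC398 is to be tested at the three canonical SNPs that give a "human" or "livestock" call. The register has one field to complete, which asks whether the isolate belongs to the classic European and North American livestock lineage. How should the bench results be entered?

Enter the results directly from the SNP assay.

1. Confirm that the request concerns lineage membership alone. Trouble arises when a "human" call is used to name a host source, because many Chinese livestock isolates belong to a separate, mostly animal clade that gets this call. The register asks only about the classic lineage, which the SNPs identify correctly, in Chinese pigs as elsewhere.
2. Run all three positions with a known classic livestock strain, a known CC398 strain from outside that lineage, and a blank. These controls show that both sets of alleles can be read and that the reagents are clean.
3. Repeat any failed or conflicting reactions, since an unreadable position supports neither answer.
4. Enter "yes" for the livestock pattern, which marks the branch that the register tracks.
5. Enter "no" for the human pattern. The isolate lies outside that branch whether it came from pigs or people, so a tree or gene screen would not change the entry.
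6. Sign off the batch and submit it without further typing.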